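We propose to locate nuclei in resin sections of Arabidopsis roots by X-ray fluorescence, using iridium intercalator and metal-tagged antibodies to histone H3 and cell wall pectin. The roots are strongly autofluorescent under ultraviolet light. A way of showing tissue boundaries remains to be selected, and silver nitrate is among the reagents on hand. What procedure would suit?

Reviewer's response: Autofluorescence need not trouble you, because you will detect elemental X-rays rather than visible light. Consider instead that any boundary stain must coexist with the nuclear one. Easily distinguished labels may nonetheless collect in shared particles, which each channel reports as its own target.

In roots, that could put apparent nuclei in cell profiles that contain none.

Silver nitrate after iridium intercalator can yield flakes containing both metals in paraffin sections of fixed cells, even at 10 µM. With no known mechanism, I can only suspect the same in resin. Omit silver and trace boundaries from the pectin channel, adding other markers if coverage is incomplete. Should silver prove indispensable, compare spare sections given each stain alone and both together, rinsing with water before about 10 µM silver. Proceed only if flakes are absent and iridium retains its nuclear pattern, matching histone H3.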